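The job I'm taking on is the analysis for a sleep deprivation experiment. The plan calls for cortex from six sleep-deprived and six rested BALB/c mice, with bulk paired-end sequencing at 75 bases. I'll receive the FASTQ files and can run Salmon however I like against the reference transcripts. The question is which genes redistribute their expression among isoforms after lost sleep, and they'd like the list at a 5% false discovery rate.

Most people would load Salmon's counts straight into a familiar usage package. But reads that match multiple isoforms leave those counts overly variable, and DEXSeq and DRIMSeq both exceed their nominal false discovery rate (FDR) on them. The next instinct is to divide by quantification overdispersion for everything. In simulated mouse experiments, that repairs DEXSeq's gene-level FDR, gives DRIMSeq almost nothing, and costs satuRn ranking accuracy. I have to settle tool and input as a pair.

My lead pair is edgeR with divided counts. It tops the rankings and keeps FDR controlled in simulations, even if it's unresolved how much the dividing adds. Those conditions involve two groups, twofold changes and modest variation, so inbred mice are a reasonable match.

First I'll confirm I have edgeR 4.6.0 and limma 3.64.0 or above. I'll set Salmon to 100 Gibbs resamples, bring the output in through catchSalmon, and take `catch$counts / catch$annotation$Overdispersion`. Filtering and normalization come next, then glmQLFit, then diffSplice. The limma equivalent is nearly as good but runs slightly liberal for transcripts in bigger experiments.

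If someone wants a second opinion, DEXSeq gets the divided matrix and I read only its gene results, since neither input makes its transcript tests reliable. satuRn gets the raw estimates. DRIMSeq stays out.

What works in one lab hasn't always worked in another, so I owe this a dry run. I'll simulate actual reads for six against six, several times over, with our annotation, cortex-like variability, some known switches and plenty of unchanged genes. After Salmon, I'll try edgeR and the alternatives on both matrices, once with their own filters and once with identical transcripts. A gap that closes with identical transcripts would point me to filtering. One that stays would point to the divided values, without explaining anything further.

I'll eliminate whatever clearly overshoots 5% and choose the most sensitive of the rest. If the contenders are separated only by simulation scatter, I go with edgeR on divided counts.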